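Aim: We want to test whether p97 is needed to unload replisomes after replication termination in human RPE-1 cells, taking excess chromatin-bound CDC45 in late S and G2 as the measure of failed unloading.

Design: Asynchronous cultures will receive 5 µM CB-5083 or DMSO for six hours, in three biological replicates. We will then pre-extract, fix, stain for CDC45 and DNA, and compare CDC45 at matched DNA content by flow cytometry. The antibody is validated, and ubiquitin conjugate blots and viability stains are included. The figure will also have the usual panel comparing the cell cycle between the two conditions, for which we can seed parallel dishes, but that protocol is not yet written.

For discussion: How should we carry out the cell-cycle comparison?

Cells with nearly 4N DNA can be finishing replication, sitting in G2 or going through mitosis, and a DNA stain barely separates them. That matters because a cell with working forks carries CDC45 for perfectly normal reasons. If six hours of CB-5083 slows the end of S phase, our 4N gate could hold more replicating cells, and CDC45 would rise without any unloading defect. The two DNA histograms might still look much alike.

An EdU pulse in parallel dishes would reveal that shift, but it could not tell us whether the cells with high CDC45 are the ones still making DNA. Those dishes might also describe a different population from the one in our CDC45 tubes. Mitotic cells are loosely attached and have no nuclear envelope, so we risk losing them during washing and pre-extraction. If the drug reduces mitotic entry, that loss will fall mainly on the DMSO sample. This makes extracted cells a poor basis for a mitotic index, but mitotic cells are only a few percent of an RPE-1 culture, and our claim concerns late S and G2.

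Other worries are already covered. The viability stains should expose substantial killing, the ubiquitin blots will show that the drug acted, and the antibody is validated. What we still lack is evidence that treated cells reach termination while the drug is present. Suppose that losing p97, which has jobs in every phase, held them all roughly where they were. The final histogram would resemble the starting one, and a cell stuck in very late S could keep its CDC45, take up little EdU and pass for G2. That risk calls for measuring how far cells travel.

The parallel dishes should therefore get a 20 minute pulse of 10 µM EdU before treatment, followed by a wash and a chase in drug or DMSO. We collect at the start, at three and six hours, and at about nine hours, when most labelled controls should have finished S phase. Keeping floating cells and fixing without extraction avoids the mitotic losses. We then compare the rise in DNA content of labelled cells and their reappearance in G1. Similar progress would support an unloading defect as the source of extra CDC45 in G2. If the treated cohort barely moves, we must report that unfinished replication could also explain it.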